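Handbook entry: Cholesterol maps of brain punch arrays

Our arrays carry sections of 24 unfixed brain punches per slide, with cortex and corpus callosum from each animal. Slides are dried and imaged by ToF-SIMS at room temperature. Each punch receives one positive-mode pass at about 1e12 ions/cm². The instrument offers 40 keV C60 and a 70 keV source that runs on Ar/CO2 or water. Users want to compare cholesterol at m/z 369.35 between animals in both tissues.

A hurried run with Ar/CO2, picked for its low fragmentation, could make the cortical punches look almost free of cholesterol. At a fixed dose, counts also depend on how much material each impact ejects and ionises. Under these conditions, 40 keV C60 gives more m/z 369 than 70 keV Ar/CO2, even though it breaks more molecules.

1. Fix the ion before booking a source, because beam rankings change with polarity. We use [M+H−H2O]+. Requests for [M−H]− at m/z 385.35 or for intact lipids should go to water clusters.

2. Start with water, because half our punches are grey matter and water shows cholesterol clearly in both tissues. If it is unavailable, prefer C60 to Ar/CO2. Be aware that C60 gives excellent tissue signal in some labs and nearly misses grey matter in others, for reasons not yet established.

3. Calculate cluster size as n = beam energy / (target energy per mass × mean constituent mass). For water in positive mode, 70,000 eV / (0.20 eV/u × 18 u) gives about 19,400. Avoid much larger clusters, since yields fall below roughly 0.2 eV/u.

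4. Try the beams on fresh areas of a spare array at matched dose. Average about five areas per tissue and compare yield = counts / (dose × area). This step decides the booking, because water's lead over C60 on pure films may not carry over to brain.

5. Confirm that every punch shows cholesterol. Recheck nearly blank cortex with water, since poor sensitivity or matrix suppression is the likely explanation.

6. Compare the corpus callosum-to-cortex ratio with independently measured concentrations before interpreting contrast. Favour water for relative abundance, as it appears less prone to matrix effects.

The ranking rests on limited work with one instrument model, so record your own yields. Do not apply it to high doses or depth profiles, where damage builds up.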